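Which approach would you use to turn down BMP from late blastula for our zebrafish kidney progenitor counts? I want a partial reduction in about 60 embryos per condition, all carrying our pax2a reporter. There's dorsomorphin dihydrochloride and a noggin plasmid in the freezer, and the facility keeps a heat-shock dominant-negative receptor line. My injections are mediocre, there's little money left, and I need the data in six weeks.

I'd use the dorsomorphin. You already own it, it needs no injections, and you can grade the dose across hundreds of reporter embryos. Spend the first week on a pilot, because uptake into whole embryos can be limiting.

- Dechorionate all groups with pronase before dosing and use agarose-coated dishes. This salt can dorsalize much more weakly with chorions on, probably because less drug gets in. Include intact siblings at 10 μM to check how much it matters in your hands.
- From a 10 mM stock in water, try 0, 2.5, 5, 10 and 20 μM from sphere stage (4 hpf), with about 20 embryos each at 28.5°C. Use E3 buffered to pH 7.4 with HEPES, match the vehicle, and keep the dishes dark.
- Wash out at bud stage to limit later off-target effects, particularly on VEGF signalling.
- Choose a dose giving mild dorsalization, such as ventral tail fin loss with an intact trunk at 24 to 30 hpf. If you can borrow the antibody, confirm reduced pSmad1/5 at shield.

Use weeks two to four for three independent clutches, starting with about 30 dechorionated reporter-positive embryos per condition from each to allow for losses. That leaves two weeks for analysis or a repeat. Count blind at a matched somite number, since treatment can delay development, and define your region beforehand because pax2a also labels the ear and neural tissues. A nuclear stain makes counting much easier.

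The heat-shock line is your fallback if the drug is weak or toxic, and a good independent check, so request the adults now. Crossing them to your reporter gives usable embryos directly, with heat-shocked noncarriers as controls. Try 15, 30 and 60 minutes at 37°C in late blastula. Partial inhibition is harder to tune this way, a GFP tag on the receptor may obscure a green reporter, and only a quarter of embryos will carry both transgenes if both parents are hemizygous.

I'd leave the noggin in the freezer, as uneven injections would swamp a partial effect and give you little control over timing.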